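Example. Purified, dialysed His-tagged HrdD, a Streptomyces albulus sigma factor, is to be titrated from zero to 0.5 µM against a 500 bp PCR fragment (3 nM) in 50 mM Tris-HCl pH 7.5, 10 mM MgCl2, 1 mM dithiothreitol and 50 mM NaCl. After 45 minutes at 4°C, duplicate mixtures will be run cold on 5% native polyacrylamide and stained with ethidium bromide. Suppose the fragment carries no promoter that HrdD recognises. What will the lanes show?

It helps to check first that the DNA will be visible. A 500 bp fragment at 3 nM is about 1 ng/µL, so loading 10–20 µL gives roughly 10–20 ng. Ethidium bromide detects a few nanograms in a sharp band, so you should see a modest band, although a small shifted fraction could escape notice.

The more serious question is nonspecific binding. At the top of the titration, HrdD is in roughly 170-fold molar excess, with no competitor DNA. Each fragment offers about 500 overlapping sites, so a per-site dissociation constant of a few hundred micromolar could put around one protein on each fragment in the tube. To give a shift, however, that protein must remain associated through much of the run. Such weak contacts would typically last milliseconds or less, against roughly an hour of electrophoresis that separates DNA from free protein. Cold and gel caging help, but are unlikely to bridge that gap. Free sigma factors of the σ70 family generally bind duplex DNA poorly because their binding surfaces are properly presented only on core RNA polymerase. Your 10 mM magnesium also weakens electrostatic sticking considerably more than the 50 mM NaCl alone would suggest.

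A tightly binding contaminant or aggregated protein could hold DNA in the wells. A contaminant at 1% would reach roughly 5 nM, comparable to the fragment, but it would need to be active and bind very tightly. Nothing you describe points to that.

I would expect a single free 500 bp band at the same position and about the same intensity in every lane, from zero to 0.5 µM, with no discrete shifted band and at most slight trailing at the highest concentration. Because free HrdD may also bind a true promoter poorly, this result alone would not prove that a promoter is absent.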